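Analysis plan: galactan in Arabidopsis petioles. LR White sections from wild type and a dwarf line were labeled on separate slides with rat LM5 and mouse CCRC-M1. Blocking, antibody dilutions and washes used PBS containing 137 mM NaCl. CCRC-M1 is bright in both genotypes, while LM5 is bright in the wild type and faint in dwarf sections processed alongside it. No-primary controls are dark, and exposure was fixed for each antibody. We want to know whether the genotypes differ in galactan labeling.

Faint LM or JIM labeling calls for a salt check when it was obtained in the 500 mM NaCl buffer used for CCRC antibodies, where these rat antibodies can bind inconsistently. Our slides were handled at 137 mM, so that concern does not apply, and the bright wild type shows that LM5 and its secondary work.

We will keep the protocol and analyze the existing images. We will measure wall intensity in matched tissues, subtract background, and compare genotypes using plants as replicates. Any reduction will be reported as less accessible LM5 epitope, which need not mean less polymer.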